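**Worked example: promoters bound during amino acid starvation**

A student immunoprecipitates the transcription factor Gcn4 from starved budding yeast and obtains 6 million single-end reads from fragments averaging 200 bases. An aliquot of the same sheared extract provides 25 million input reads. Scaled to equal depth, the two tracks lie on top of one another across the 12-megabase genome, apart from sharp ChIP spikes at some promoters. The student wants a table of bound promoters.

The choice of background depends on how well the control represents the ChIP away from binding sites. When MACS2 receives a control, it takes its local rates from that library instead of from the ChIP. A control with scant or erratic coverage can set these rates too low, so that ordinary fluctuations are reported as peaks. This is a concern, for example, with a lightly sequenced input from mammalian tissue.

In the yeast experiment, input coverage is 25 million × 200 / 12 million, or roughly 400-fold, and it matches the ChIP baseline throughout. The control is not underestimating the background, and the conventional analysis is appropriate:

`macs2 callpeak -t gcn4.bam -c input.bam -g 1.2e7 --nomodel --extsize 200 --keep-dup auto -q 0.05 -n gcn4`

The duplicate setting allows for reads that share a position by chance in a small, deeply sequenced genome. The student then excludes known artifact regions, such as the ribosomal DNA repeats, and checks for the Gcn4 motif and for familiar targets such as *HIS4* and *ARG1*. Assigning the summits to promoters completes the table.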